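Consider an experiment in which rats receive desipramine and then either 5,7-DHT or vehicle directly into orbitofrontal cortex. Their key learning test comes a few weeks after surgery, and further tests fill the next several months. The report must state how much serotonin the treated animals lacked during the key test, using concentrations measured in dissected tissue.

Any measured deficit equals the original loss minus whatever has been restored. Using the final assay for the key test therefore assumes that nothing is restored between them.

Local infusion breaks this assumption, because most raphe cell bodies survive and probably regrow their axons. An orbitofrontal deficit of around 80 percentage points at three weeks can be fully repaid by about three months, although medial prefrontal cortex recovers only partly. The expected late orbitofrontal difference is thus about zero, whether the infusion succeeded or failed.

It follows that tissue must be taken when the key test begins. Dissection is terminal, so this requires another cohort with identical infusions and its own shams.

For that cohort, 80% power at a two-sided alpha of 0.05 requires the early deficit Δ to reach 2.8 × SD × √(2/n). Rearranging, with one added for small samples, gives n ≈ 16 × (SD/Δ)² + 1 per group.

Report its depletion as a group estimate, and retain behavioral rats whose serotonin ends up normal. The intervening time course is poorly known, so sample again if later tests matter.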